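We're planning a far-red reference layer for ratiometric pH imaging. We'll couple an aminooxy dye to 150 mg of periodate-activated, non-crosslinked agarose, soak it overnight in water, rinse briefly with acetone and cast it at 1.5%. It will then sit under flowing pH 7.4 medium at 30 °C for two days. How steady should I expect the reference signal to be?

A reference has to stay put, and yours relies on a short wash to separate fixed molecules from loose ones. Wherever a material releases small molecules reluctantly, the loose ones can outlast the cleanup. If attachment sites are scarce, they may even supply most of the signal.

Periodate activates agarose only at its chain ends, so little of your dye will be bound, and the gel probably holds the excess noncovalently. The amount may vary with the dye, but after a wash like yours, nearly all of a far-red signal can be mobile. I would expect a bright layer that fades under flow. Your indicator-to-reference ratio would then climb, suggesting a pH change where there is none.

Even weeks in water can leave free dye, so replace that step. After rinsing with water, acetone and 5 mL DMSO, dissolve the batch fully in 20 mL DMSO, allowing about 90 minutes. Add acetone until no more dense solid forms, filter, and leave it overnight in 200 mL acetone. Rinse with water and acetone, then air-dry for two days in the dark.

Clear washings won't tell you whether this worked. Bleach several spots in a recast gel and measure fluorescence recovery, following one for 1–2 hours. Use the batch if they stay dark.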